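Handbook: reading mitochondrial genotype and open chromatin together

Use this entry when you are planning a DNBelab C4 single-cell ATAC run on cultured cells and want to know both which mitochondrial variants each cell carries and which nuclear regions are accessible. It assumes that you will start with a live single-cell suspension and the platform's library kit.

A hurried run using 10x-style formaldehyde fixation can make cells look poor in mitochondrial DNA when the preparation is responsible.

1. Fix in 1 mL of precooled absolute methanol on ice for 10 minutes. On C4, this can raise the mitochondrial share from a fifth or less to roughly two thirds, while improving transcription start site enrichment.
2. Pellet (300 × g, 5 minutes, 4°C) and wash in cold PBS to remove the fixative.
3. Permeabilize in 0.1% NP-40 buffer for 10 minutes on ice to admit Tn5, then wash, count and tagment.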